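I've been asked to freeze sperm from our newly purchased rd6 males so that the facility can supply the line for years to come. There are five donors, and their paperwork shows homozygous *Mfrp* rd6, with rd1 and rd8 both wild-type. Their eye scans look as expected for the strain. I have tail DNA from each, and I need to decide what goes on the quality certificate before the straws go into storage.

Whatever I freeze, every recipient inherits. The rd1 result covers *Pde6b* exon 7 only, and purchased rd6 mice can carry rd10 in exon 13. These scans cannot exclude carriers, whose homozygous descendants would lose the outer nuclear layer by six weeks. I don't know how common that is, so I'll check. I'll Sanger sequence c.1678C>T in each donor and bank only males showing C alone on the coding strand. The certificate will also advise testing egg donors and scanning recovered rd6 litters by OCT at four and six weeks, to catch mutations I haven't assayed.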